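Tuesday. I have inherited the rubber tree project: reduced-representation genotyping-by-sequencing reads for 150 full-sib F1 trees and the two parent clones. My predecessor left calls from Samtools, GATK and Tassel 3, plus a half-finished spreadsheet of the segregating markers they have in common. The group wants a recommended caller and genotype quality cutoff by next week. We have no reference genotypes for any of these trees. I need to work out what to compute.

These genotypes come from small stacks of reads beside restriction sites, and at most positions the entire family is identical. If a caller takes an occasional bad base for a second allele, it turns such a position into a SNP with a few heterozygous carriers. There are so many invariant positions that a modest bias could add thousands of false SNPs, even with top quality scores. The spreadsheet would miss them, since it only holds shared markers that segregate.

So I need to go back to the three whole files. I'll take out trees that are unrelated or barely sequenced, mask repeats, and drop sites where everyone is homozygous for the alternative allele. After filtering on genotype quality, I'll require calls in roughly 80% of trees.

The parents could be miscalled, so the family should tell me each site's type. I'll get Ho by dividing heterozygotes by called trees, and MAF by dividing minor allele copies by twice the called trees.

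Ho under 0.2 means AA×AA, and every call with the minor allele goes down as an error. This is the count most likely to change my recommendation. Ho from 0.2 to 0.8 means mappable. Within that, MAF up to 0.37 is AA×Aa, where I count minor homozygotes and parents that don't fit, and higher MAF is Aa×Aa, where I count homozygous parents. Ho over 0.8 is AA×aa, where homozygous offspring and heterozygous parents are wrong. An overcaller will look deceptively good there.

Quality scales differ, so I'll sweep the cutoff for each program. Monomorphic errors and mappable errors each get a plot against the number of mappable calls, and AA×aa errors get one against their own class's calls. I'll choose by errors at equal yield.

The mapping set will be sites with Ho about 0.4–0.6 and compatible parents. As checks, I want Ho clusters near 0, 0.5 and 1, mappable MAF peaks near 0.25 and 0.5, and linkage groups that match chromosomes. My report must say that false heterozygotes in offspring at mappable sites remain invisible, because heterozygotes are legal there.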